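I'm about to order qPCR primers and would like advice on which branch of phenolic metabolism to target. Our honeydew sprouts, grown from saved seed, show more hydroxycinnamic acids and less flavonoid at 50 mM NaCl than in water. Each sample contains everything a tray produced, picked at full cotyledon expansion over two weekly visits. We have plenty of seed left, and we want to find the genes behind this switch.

Confirm the switch before ordering. Late melon sprouts can show that profile without salt, so salt may simply have increased their share. Evidence is limited, so check your own seed. Regrow it, and dry, weigh and assay each tray's first and second picks separately, reserving frozen tissue for RNA. For each compound, fit salt, pick and their interaction, with tray as a random effect. Target pathways that respond within a pick, and measure expression in that pick. If only the picks' proportions change, investigate delayed development instead.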